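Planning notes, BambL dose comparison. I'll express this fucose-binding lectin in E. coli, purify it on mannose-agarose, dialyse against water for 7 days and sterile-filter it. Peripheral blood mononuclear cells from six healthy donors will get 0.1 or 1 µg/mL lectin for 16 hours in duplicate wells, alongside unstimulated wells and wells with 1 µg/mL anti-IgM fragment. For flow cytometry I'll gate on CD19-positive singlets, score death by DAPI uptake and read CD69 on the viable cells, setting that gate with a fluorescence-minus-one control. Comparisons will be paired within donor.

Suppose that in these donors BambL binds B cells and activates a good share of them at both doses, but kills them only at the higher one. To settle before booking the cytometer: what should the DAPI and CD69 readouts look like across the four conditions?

Could endotoxin from E. coli distort this? Dialysis and filtration won't reliably remove it, but resting human B cells have very little TLR4 and are unlikely to be killed by it overnight. Monocyte cytokines might add some CD69, but that would only nudge upward a response the lectin already drives, leaving the pattern intact.

Within each donor, unstimulated wells should show baseline DAPI uptake and little CD69. Anti-IgM should raise CD69 clearly, with death near baseline. At 0.1 µg/mL BambL, a good share of B cells should be CD69-positive, with no extra death. At 1 µg/mL, the DAPI-positive fraction should rise, and CD69 should be elevated among the survivors.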